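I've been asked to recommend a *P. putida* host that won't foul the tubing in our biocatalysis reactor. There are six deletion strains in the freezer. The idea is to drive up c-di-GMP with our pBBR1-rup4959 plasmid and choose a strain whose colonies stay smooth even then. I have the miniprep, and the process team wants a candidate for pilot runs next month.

Ordinarily I'd electroporate and keep three PCR-positive colonies, but this screen would reward any clone whose cyclase had broken. I could end up recommending a perfectly good biofilm former. Electroporation is reported to rearrange these particular plasmids, unlike conjugation. That is just one lab's observation, of unknown frequency, but a wasted pilot run costs far more than a mating.

So the miniprep stays as my reference. I'll set up triparental filter matings with a verified *E. coli* donor and the pRK600 helper, overnight at 30°C, including wild type and empty vector. Nitrofurantoin at 100 µg/mL plus the plasmid's antibiotic will select exconjugants.

I need enough plates for at least 50 streaks per strain, read under the stereomicroscope at 48 hours. If a strain splits into types, I'll count and keep them all.

For any smooth candidate, I'll sequence the recovered plasmid, cure the strain without selection, confirm loss by extraction, remate, and read 50 fresh streaks. I'll recommend it for flow testing once smoothness repeats and restoring the deleted gene brings wrinkles back.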